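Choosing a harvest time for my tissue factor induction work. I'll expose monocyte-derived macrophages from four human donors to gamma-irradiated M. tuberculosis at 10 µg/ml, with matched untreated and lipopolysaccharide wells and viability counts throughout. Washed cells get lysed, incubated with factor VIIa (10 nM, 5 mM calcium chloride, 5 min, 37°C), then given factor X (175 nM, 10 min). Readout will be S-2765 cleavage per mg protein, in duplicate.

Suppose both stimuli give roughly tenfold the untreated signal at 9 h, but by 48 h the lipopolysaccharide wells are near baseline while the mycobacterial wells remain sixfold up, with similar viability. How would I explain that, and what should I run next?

Could other proteases in the lysate be producing this signal? They would have to be strongly induced and rival tissue factor–VIIa, a very efficient activator of factor X, in a ten-minute reaction. Constitutive enzymes are already counted in the untreated wells, and washing leaves little bacterial material relative to cell protein. Both stimuli induce tissue factor, so I would read the signal that way.

Similar viability and normalisation to protein argue against cell loss explaining the divergence. Lipopolysaccharide typically gives a burst of transcription, after which the cells become tolerant and tissue factor turns over. Killed mycobacteria are ingested and degraded slowly, so their lipids can keep stimulating innate receptors for days.

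The likeliest explanation is therefore continued tissue factor synthesis driven by persistent mycobacterial material, with slower turnover as the alternative. Next, measure F3 mRNA and tissue factor protein alongside activity at 3, 9, 24 and 48 h. Sustained mRNA would support continued production, while baseline mRNA with lingering protein would favour slower turnover. Harvest at 9 h for strong induction and 48 h to distinguish the stimuli.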